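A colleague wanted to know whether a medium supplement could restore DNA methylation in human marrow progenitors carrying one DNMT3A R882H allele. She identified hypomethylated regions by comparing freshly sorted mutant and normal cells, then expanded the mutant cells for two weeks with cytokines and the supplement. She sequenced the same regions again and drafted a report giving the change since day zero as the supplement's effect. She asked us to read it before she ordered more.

The report cannot yet attribute a gain to the supplement. Mouse progenitors with the equivalent mutation, R878H, retain some functional DNMT3A and recover part of their missing methylation in cytokine culture alone, probably because its expression stays high. Her cells also have a normal allele, so a before-and-after comparison could be crediting the supplement with the culture's work.

She should repeat the expansion with each donor's cells split between supplement and vehicle, and harvest both together. With C as the vehicle mean and W as the fresh normal mean, the supplement's contribution is (treated − C)/(W − C).

The mouse evidence is limited, and its size may not carry over to human cells. A two-week vehicle pilot will show how much to allow for. From the fresh mutant mean M, she can calculate f = (C − M)/(W − M). She should then plan for an effect no larger than W − C. If culture closes half the gap, detecting full correction takes about four times as many samples at the same variance.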